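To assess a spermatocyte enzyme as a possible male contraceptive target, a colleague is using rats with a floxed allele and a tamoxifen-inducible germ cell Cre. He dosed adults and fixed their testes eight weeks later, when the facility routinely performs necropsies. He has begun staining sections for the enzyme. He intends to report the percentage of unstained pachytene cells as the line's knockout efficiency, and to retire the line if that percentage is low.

This schedule could condemn an excellent line. An enzyme can disappear from existing spermatocytes in days. If they need it to survive, and deleted precursors cannot replenish them, pachytene cells at eight weeks will largely descend from cells that never recombined. Efficient deletion of a promising target would then resemble poor deletion.

Before deciding, he should fix testes on the last dosing day and 2, 4, 6 and 8 days later, with tamoxifen-treated controls. In stage-matched tubules, he should count pachytene cells per cross-section, score their enzyme-negative fraction, and multiply the two for usable yield. An early rise in that fraction, followed by a drop in both fraction and count while zygotene cells remain negative, would point to selection.

He should judge the line, and collect future samples, at the first time when most pachytene cells are negative but their numbers are largely intact.

These intervals are borrowed from limited mouse work, and rat meiosis is slower. He should lengthen the series if cell numbers are stable and enzyme loss is still progressing.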